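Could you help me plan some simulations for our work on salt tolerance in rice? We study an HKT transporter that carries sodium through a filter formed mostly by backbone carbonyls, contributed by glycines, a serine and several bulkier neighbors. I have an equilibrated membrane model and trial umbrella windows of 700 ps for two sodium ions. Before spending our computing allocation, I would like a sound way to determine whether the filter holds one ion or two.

Budget for more than one map. Side chains behind those carbonyls may alter sodium binding without contacting it. When they flip rarely, sampling ion positions alone can hide a bound state, however smooth the result looks. I am extrapolating from chloride exchanger simulations, so let your trials decide.

1. Graph side-chain dihedrals per window for every filter residue, including backbone-only contributors. Look for isolated flips or shifts with loading. If all interconvert many times per window, keep your existing protocol.

2. Otherwise, give priority to mapping each suspect rotamer separately. Hold it with the gentlest restraint that stops flipping, unchanged across windows. Space each sodium's windows by 0.5 Å at 20 kcal/mol/Å², and keep the WHAM analyses apart.

3. Calculate that dihedral's free energy in the vacant, one-sodium and two-sodium filter. Begin with 10° spacing and 20 kcal/mol/rad², tightening at unsampled barriers, and require agreement between starting rotamers.

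4. Confirm that each loading state favors the rotamer that stabilizes it.

Present the maps individually, since their baselines are independent. For one equilibrium answer, bias the dihedral as a third coordinate.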